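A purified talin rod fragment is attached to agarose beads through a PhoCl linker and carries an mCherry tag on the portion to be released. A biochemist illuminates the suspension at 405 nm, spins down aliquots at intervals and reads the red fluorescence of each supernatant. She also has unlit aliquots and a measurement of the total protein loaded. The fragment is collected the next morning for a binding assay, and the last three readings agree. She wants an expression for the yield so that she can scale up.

Supernatant signal arises in two stages. Light cuts the PhoCl backbone, and the pieces later come apart. Release becomes a concern when a loaded linkage in a living cell must open within seconds, because tension cannot be assumed to hurry it. That task calls for the noncovalent AsLOV2-Zdk2 pair. Here collection waits until morning and the readings have leveled off, so ordinary photocleavage and an endpoint calculation are appropriate.

1. Let N be the amount loaded in an aliquot, and let p be the fraction that illumination makes capable of leaving the beads. The releasable amount is pN.

2. Suppose that these molecules leave with a first-order rate constant k. The amount still waiting at time t after a brief exposure is pN exp(−kt), so the amount freed is pN[1 − exp(−kt)].

3. Let b be the fluorescence per unit concentration and V the liquid volume. Obtain b from a soluble mCherry standard given the same illumination, which allows for bleaching. Subtract the matching unlit reading to remove background and minor leakage. The corrected signal is S(t) = (bpN/V)[1 − exp(−kt)].

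4. At late times the exponential vanishes, leaving S = bpN/V. The yield is therefore p = SV/(bN). The rate constant has dropped out, so the result does not depend on how fast release was, or even on its being a single exponential.

5. Average the final readings to obtain S, checking that they span a good part of the incubation and lie within the reader's linear range. Run the supernatant on a gel to confirm that the signal belongs to a fragment of the expected size.

6. To collect an amount M, load M/p. Keep the suspension depth, bead density, mixing and light dose the same, since these can affect p.

She can scale up with the linker she already has.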